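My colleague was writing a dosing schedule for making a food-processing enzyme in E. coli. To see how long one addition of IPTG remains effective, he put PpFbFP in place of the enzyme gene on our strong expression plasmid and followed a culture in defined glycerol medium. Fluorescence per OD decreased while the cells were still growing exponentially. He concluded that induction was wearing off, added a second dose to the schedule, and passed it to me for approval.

This curve cannot justify a second dose. At high expression in minimal medium, PpFbFP can dim per unit biomass even under constant induction, and glycerol makes it worse. Protein breakdown is part of the explanation. An inadequate flavin supply is another candidate, still unconfirmed. The behavior has been characterized in only one strain, so we should test ours.

I asked him to repeat the run with iLOV and a matching GFP construct, using our host, plasmid, promoter and medium, with good aeration and IPTG from 0.01 to 10 mM. He should subtract the fluorescence/OD of nonexpressing cells and plot the logarithm of the remainder against time, wherever ln(OD) is linear. A level line means steady expression, while a slope equal to minus the growth rate means no net production. He should also compare doubling times, because PpFbFP can lengthen them by roughly half in glycerol.

Redosing deserves a test only if GFP also declines. If PpFbFP declines alone, equal-biomass Western blots at three exponential-phase times can help distinguish lost protein from dark protein.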